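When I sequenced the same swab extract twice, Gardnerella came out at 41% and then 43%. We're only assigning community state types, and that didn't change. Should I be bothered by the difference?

No. A shift from 41% to 43% is ordinary technical variation, which you'd expect from small differences in PCR and read sampling between runs. Since the community state type is what you're analysing and it didn't change, your replicates agree.

A difference that small would only matter for a sample sitting on the boundary between two types, such as one split almost evenly between Lactobacillus iners and mixed anaerobes. Use a consistent rule for anything sequenced twice, such as keeping the run with more reads, so that each swab counts once, and carry on.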